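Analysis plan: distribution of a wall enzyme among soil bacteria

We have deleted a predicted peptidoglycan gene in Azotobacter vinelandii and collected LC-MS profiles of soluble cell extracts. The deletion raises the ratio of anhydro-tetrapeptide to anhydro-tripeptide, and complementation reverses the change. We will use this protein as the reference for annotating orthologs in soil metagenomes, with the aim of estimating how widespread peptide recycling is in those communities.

Annotation will wait until the reference is verified, since every ortholog would inherit an error. Turnover fragments carry the wall's stems, so either periplasmic L,D-transpeptidase loss or cytoplasmic L,D-carboxypeptidase loss could raise this ratio. We will count the protein as a recycling carboxypeptidase only if the mutant accumulates UDP-MurNAc-tetrapeptide, its sacculi retain 3-3 links and tripeptide stems, and deleting the importer gene ampG from both strains equalizes anhydro-tetrapeptide in cells and supernatant. The opposite results will favor a transpeptidase. Because these criteria have narrow support, conflicting results will leave the function unassigned.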